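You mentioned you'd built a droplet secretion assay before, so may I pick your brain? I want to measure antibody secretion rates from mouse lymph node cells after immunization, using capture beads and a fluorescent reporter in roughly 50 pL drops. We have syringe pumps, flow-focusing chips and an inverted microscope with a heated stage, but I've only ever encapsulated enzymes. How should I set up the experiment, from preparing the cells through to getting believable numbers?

I haven't built one myself, but I'd follow DropMap (Eyer and colleagues, 2017), imaging stationary drops containing magnetically aligned beads.

Dissociate nodes gently, strain, enrich B lineage cells without depleting CD138 positives, and wash cold just before encapsulation. Co-flow cells at 12 million/mL 1:1 with reagents, giving 0.3 cells per drop. Use 300 nm anti-kappa magnetic beads and about 75 nM final fluorescent anti-Fc F(ab')2 in phenol-red-free HEPES medium, with 2% fluorosurfactant in HFE-7500.

Seal drops in a roughly 40 µm deep glass chamber between magnets, and image every ten minutes for an hour at 37°C.

Calibrate bead-to-background fluorescence using 0 to 200 nM IgG, fitting single-cell slopes below saturation because excess antibody lowers signal. At 50 pL, 1 nM/min is about 500 molecules/second. Include unimmunized controls, and rehearse with a hybridoma.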